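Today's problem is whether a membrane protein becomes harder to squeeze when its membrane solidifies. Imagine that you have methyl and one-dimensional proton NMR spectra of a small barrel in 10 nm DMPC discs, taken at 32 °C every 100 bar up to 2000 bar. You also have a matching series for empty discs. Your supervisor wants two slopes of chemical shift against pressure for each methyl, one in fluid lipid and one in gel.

Everything depends on where you split the data. The empty discs would suggest about 400 bar. But one embedded barrel can act like ten degrees of warming, adding roughly 600 bar. Split at 400, and you contaminate your gel slope with fluid points.

That offset isn't universal, so plot the loaded discs' acyl-chain intensity and find its sigmoidal inflection, probably near 1000 bar. Fit on either side, leaving out the transition itself. And label the upper slope carefully: the outer lipids have gelled, but simulations suggest that the protein still sits within two disordered shells.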